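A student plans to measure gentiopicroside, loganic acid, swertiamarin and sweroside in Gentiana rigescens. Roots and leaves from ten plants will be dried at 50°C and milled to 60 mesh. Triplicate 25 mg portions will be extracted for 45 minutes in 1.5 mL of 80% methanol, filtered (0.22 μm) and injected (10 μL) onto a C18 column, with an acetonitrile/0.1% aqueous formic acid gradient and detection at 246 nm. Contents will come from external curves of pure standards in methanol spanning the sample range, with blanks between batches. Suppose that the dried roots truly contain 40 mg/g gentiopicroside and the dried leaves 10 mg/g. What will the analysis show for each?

Let's start with what reaches the column. A 25 mg root portion holds 1 mg of gentiopicroside, giving about 0.67 mg/mL, and a leaf portion gives about 0.17 mg/mL. We therefore inject roughly 6.7 and 1.7 μg, ordinary loads that our standards bracket.

Could we lose much on the way, given that external standards cannot correct for recovery? Gentiopicroside dissolves readily in aqueous methanol, and we have fine powder, 60 mL of solvent per gram and 45 minutes. Liquid left in the solids doesn't lower the extract's concentration, and a small polar glycoside has little tendency to stick to a filter from 80% methanol. We might lose a few percent, as a rough estimate.

Could something else hide under the peak? Leaves contain phenolics that absorb at 246 nm, but the gradient should separate most of them. To inflate the leaf result by a tenth, one would have to coelute and give a signal equivalent to 1 mg/g of gentiopicroside. That is possible, but nothing here makes it likely.

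So we should find close to 40 mg/g in the dried roots and 10 mg/g in the dried leaves, perhaps slightly under, with the fourfold difference preserved.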